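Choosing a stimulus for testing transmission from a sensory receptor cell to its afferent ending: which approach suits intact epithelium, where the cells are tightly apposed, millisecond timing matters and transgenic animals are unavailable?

I would patch the receptor cell and stimulate it with voltage steps while recording from its afferent ending. This confines the stimulus to one cell, gives submillisecond control and needs no genetic tools.

Start by holding near −70 mV and stepping from −60 to 0 mV in 10 mV increments. Use 2 to 10 ms pulses for latency and 100 to 500 ms for sustained transmission, leaving 10 to 30 seconds after long steps for recovery. Aim for series resistance below 15 MΩ, compensated by about 70%. A potassium-based internal with 3 to 4 mM MgATP, 0.3 mM GTP and 0.5 mM EGTA keeps things near physiological. Caesium is better for isolating calcium current and release, but suppresses any transmission mediated by potassium efflux. If responses run down, use perforated patch with about 200 µg/ml amphotericin B.

If pairs prove too difficult, or you want transduction included, use the natural stimulus and record only from the afferent. For hair cells, a stiff piezo-driven probe moving one bundle by 0.1 to 1 µm gives the best timing, while a fluid jet is gentler but slower and can recruit neighbours. Calcium uncaging in a loaded cell is better for studying release independently of calcium channels. I would avoid potassium puffs and field stimulation, because both can excite the afferent directly, and puffs are also too slow.

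With such close apposition, an afferent response need not mean transmitter release. Repeat the steps in 100 to 200 µM cadmium or the appropriate antagonist, such as 10 µM NBQX for AMPA receptors. A remaining component with no delay suggests electrical coupling or pipette crosstalk, while a slowly building one suggests potassium accumulating in the cleft. A failed receptor cell seal can mimic both, probably because depolarising steps drive pipette potassium onto the ending. Keep only runs in which that cell still shows membrane capacity transients and voltage-gated currents before leak subtraction. Be suspicious if the afferent response has symmetric on and off jumps and a time constant matching its response to its own +10 mV step. At the end, pull the afferent pipette just off the ending and repeat the steps to measure the crosstalk.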